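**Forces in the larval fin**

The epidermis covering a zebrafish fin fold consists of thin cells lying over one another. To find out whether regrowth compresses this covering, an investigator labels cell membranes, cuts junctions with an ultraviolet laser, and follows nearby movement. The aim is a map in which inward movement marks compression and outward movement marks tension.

Such a map is trustworthy only if one knows what each pulse damaged. In thin, overlapping cells, a junction may run directly above a nucleus, and a membrane label does not show nuclear injury directly. In Drosophila amnioserosa, nuclear hits are associated with outward movement although most cuts move inward. The same effect in a fin would put false patches of tension on the map.

Add a nuclear marker in a contrasting colour, and establish the width and depth of damage with pilot shots. Before each cut, image down through the nuclei, including those of the underlying layer, and choose a site where the damage will miss them all. Image them again afterwards, score injury without knowing the direction of movement, and list hits separately from the map.

The association has no established mechanism and may not hold in fish. Check it by cutting deliberately over and away from nuclei and comparing directions. Outward movement supports tension when it persists with nuclei intact. Inward movement needs support too, such as bulging in live cross sections, because wounds can leak or contract.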